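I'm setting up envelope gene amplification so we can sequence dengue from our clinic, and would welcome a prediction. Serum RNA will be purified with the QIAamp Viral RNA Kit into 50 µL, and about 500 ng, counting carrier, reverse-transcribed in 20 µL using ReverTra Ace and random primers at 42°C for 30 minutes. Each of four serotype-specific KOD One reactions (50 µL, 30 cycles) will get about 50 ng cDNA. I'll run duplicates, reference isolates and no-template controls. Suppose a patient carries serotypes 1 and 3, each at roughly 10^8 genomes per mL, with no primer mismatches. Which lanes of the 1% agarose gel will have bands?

If this patient came out falsely negative while the reference isolates amplified, I would look at what those controls cannot test, namely the serum extract and its template content.

Serum inhibitors could survive extraction, or carrier could make up so much of the 500 ng that little virus gets in. Assuming the standard 140 µL of serum and 5.6 µg of carrier, you start with 1.4 × 10^7 genomes per serotype. Roughly a tenth of the eluate enters reverse transcription and a tenth of that enters each PCR, giving about 10^5 genome equivalents before losses. Even if only a few percent become cDNA spanning the envelope gene, thousands of templates remain, enough for a visible band after 30 efficient cycles.

Inhibition would therefore have to be substantial. The column washes remove most serum inhibitors, and the eluate is diluted roughly a hundredfold by the PCR stage, so that is unlikely. The serotypes also amplify in separate tubes, so neither can outcompete the other.

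Expect bands of the designed sizes in the patient's serotype 1 and 3 lanes, in both duplicates, and none in the serotype 2 and 4 lanes. Each reference isolate should give a band with its matching primers, and the no-template lanes should have no envelope product.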